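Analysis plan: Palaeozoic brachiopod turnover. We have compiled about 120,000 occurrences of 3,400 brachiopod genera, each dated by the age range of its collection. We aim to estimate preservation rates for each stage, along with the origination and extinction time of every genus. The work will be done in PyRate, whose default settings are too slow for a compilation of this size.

We will use Gibbs sampling and omit Gamma preservation heterogeneity (-mG). Together they can converge falsely on large datasets, giving individually stable replicates with very different preservation rates, so no single run will be trusted. Before pooling, we will overlay rates from ten age-randomised replicates stage by stage, investigating large disagreements with independent chains on identical ages. Without -mG, Gibbs estimates should almost match those from Metropolis-Hastings, which we will verify on a manageable subset. Our report will state that the model ignores preservation differences among genera.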